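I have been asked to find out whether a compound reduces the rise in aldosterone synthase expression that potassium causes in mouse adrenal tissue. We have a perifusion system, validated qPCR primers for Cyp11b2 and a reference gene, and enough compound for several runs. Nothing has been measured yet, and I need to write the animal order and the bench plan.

The animal order matters most, and it should specify females. Males would spare me estrous variation, but their isolated fragments may leave me nothing to inhibit. After 90 minutes at 5 mM K+ instead of 3 mM, I expect about twice the Cyp11b2 mRNA in female tissue and no detectable rise in male tissue, even though both sexes respond to dietary potassium in life.

1. I will budget about six eight-week-old C57BL/6 females each for vehicle, compound and 10 nM tacrolimus, which should abolish induction.
2. They will eat a diet below 0.02% potassium overnight. This presumably lowers baseline expression, though whether it is needed remains untested.
3. I will trim the fat and quarter each adrenal, assigning one whole gland's pieces to stimulation and the opposite gland's to control.
4. I will perifuse with carbogen-gassed medium at 37°C and 0.15 mL/min, allowing 30 minutes at 3 mM K+ and then 60 minutes with treatment.
5. With treatment continuing, the stimulated gland will get 5 mM for 90 minutes while its control stays at 3 mM.
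6. After RNA extraction and RT-qPCR, I will calculate ΔCt as Cyp11b2 Ct minus reference Ct, and ΔΔCt as stimulated ΔCt minus control ΔCt. Each animal's fold change is 2^(−ΔΔCt), but I will compare treatments on ΔΔCt.

Before committing compound, I want a vehicle-only pilot showing ΔΔCt near −1. Its standard deviation, s, sets the final group size at roughly 16s²/d² for 80% power to detect a difference of d cycles. If the pilot is flat, I will verify sex and diet before raising potassium or extending the exposure.

Support for the lack of response in males is limited, and it should not be carried over to human tissue. Should we need male mice later, I will first find a stimulus that works in them, running females alongside and keeping the analyses separate.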